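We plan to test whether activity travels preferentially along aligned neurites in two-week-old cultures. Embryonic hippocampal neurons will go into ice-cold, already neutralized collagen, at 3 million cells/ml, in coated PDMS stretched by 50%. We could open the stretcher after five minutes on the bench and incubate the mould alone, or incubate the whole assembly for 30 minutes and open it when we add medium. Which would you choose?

Acid from the collagen stock often worries people, but yours is neutralized before it meets the cells. The real difference is whether the material is fluid or solid when it is forced into a new shape. Suspended objects can turn and drift in a fluid. Once locked into a network, they probably have to share its deformation.

Your second option locks in both fibrils and neurons before the PDMS recoils. The fibrils buckle, and few neurons remain by day 3, although they are still rounded at release and mostly stain live at two hours. You could mistake a depleted network for one that conducts poorly.

Take the first option, since the same strain released early preserves survival and aligns the neurites. Open the stretcher as short fibrils appear, at about five minutes at room temperature, confirming that time with labelled collagen. Then gel for 30 minutes at 37 °C, and check day 3 survival against unstretched cultures before recording.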